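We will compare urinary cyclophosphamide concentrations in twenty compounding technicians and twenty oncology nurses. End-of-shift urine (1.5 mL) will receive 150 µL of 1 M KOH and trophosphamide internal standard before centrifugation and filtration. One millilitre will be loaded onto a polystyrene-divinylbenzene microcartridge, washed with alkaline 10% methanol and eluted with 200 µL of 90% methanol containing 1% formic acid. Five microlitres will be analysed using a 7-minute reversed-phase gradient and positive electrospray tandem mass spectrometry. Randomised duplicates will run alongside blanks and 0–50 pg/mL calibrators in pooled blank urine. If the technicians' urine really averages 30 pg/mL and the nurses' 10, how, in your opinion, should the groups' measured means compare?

Each sample is read against calibrators in pooled urine, so the comparison depends on individual urines giving about the same cyclophosphamide-to-trophosphamide response as that pool. Losses shared by samples and calibrators cancel. What may not cancel is the effect of each person's urine on ionisation. Trophosphamide is more hydrophobic and elutes later than cyclophosphamide, so a component suppressing one peak need not suppress the other.

The size of that error is limited by the preparation. Under alkaline conditions, the neutral drugs remain on the polymer while salts, urea and many ionised urinary acids and phenols wash through. The injection represents only about 25 µL of urine, and the gradient separates the remaining components further. Residual differences of roughly 10–20% between urines are plausible, but these would mostly average out over twenty people. Erasing a threefold difference would require the technicians' response to be about two-thirds lower than the nurses' across the group. Even if one group drank less during shifts, such a bias is unlikely. A 20% bias against either group would still give a ratio between 2.4 and about 3.8.

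A second possibility is degradation in roughly 0.09 M KOH, since the two drugs need not decay at the same rate. However, that much base largely overrides differences in urine pH, the calibrators receive the same treatment, and randomisation spreads waiting time across both groups. Any modest loss should therefore have little effect on the ratio.

The measured means should be close to 30 pg/mL for technicians and 10 pg/mL for nurses, a ratio of about three. Both lie within the calibration range, although the nurses' lowest values will be the least precise and any sample above 50 pg/mL will need dilution with blank urine and reanalysis.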